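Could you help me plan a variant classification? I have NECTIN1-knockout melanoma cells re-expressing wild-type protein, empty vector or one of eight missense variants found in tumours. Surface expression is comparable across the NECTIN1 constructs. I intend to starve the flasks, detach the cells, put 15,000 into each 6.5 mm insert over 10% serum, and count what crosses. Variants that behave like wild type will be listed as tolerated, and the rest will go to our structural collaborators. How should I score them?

Any score depends on wild type separating from empty vector, and your setup could erase that gap. Detachment breaks the junctions through which NECTIN1 restrains movement, and thinly scattered cells over serum can leave before rebuilding them. A dead variant would then resemble wild type and be listed as tolerated. Have the cells form a connected layer first.

1. Pilot the wild-type rescue at several densities and settling times. Pick a condition with healthy cells and α-catenin along their shared borders.
2. Harvest all ten lines, rinse off the serum, and suspend them in medium containing no serum, insulin or IGF1. Those two factors can hinder junction assembly.
3. Unless the pilot suggests otherwise, load 40,000 cells per 8 µm pore insert, or roughly 120,000 per cm².
4. Replace the flask starvation with 12 hours on the insert, using that same medium in both compartments, 200 µL above and 600 µL below.
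5. Carry the inserts gently to wells with 10% serum, without changing the upper medium. Fix one spare per line at this point to reveal any crossing during settling.
6. Fix the rest after about 6 hours, or 10–24 hours if your line is slow. Count the undersides and divide each count by that run's wild-type count.
7. Across independent repeats, treat variants near one as retaining this function and those near the empty-vector ratio as having lost it. Send the latter for structural work, and retest intermediates.

Make no calls from a run unless the wild-type cells formed junctions and the two reference lines clearly differ. If the gap is narrow, try 24 hours of starvation on the membrane.

The need for settling is established in only one melanoma background. Check yours by running the reference lines dense and sparse, settled and unsettled, with equal total starvation. Wild type should approach empty vector when denied contacts.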